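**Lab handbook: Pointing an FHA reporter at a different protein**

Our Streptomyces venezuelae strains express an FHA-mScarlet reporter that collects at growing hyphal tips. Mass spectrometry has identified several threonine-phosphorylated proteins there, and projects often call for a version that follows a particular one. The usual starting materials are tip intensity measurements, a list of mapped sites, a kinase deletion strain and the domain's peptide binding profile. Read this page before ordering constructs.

1. **Find the site that currently recruits.** Replace each candidate threonine with alanine and measure the ratio of tip to cytoplasmic fluorescence. Examine hyphal shape in the working medium, because mutant defects can vary with medium. The reporter may become diffuse even while other tip proteins stay phosphorylated.

2. **Repeat with domains that prefer other peptides.** If all track one protein, it may supply most of the available phosphothreonine by being abundant, exposed or slowly dephosphorylated. Record this as a hypothesis. Editing a motif need not remove such an advantage.

3. **Use a motif exchange only as a test.** Trade positions −2 to +3 and confirm phosphorylation of both chimeras. Peptide preference is only part of recognition in cells, so the old protein may keep the reporter while the new one gains nothing. Changing +3 alone is unlikely to do better.

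4. **Search outside the phosphopeptide.** Predict complexes with each whole phosphorylated protein, since a short peptide omits any second surface. Compare interfaces and predicted aligned errors, because a non-recruiter can score as well overall as a recruiter. List contacts unique to the true target, including those away from the canonical binding loops.

5. **Test each contact from both sides.** This deserves the most bench time, since a model only proposes a contact. Build a substrate mutant, a reporter mutant and the combination, borrowing loop residues from a non-recruiting homolog where possible. Look for weaker tips with either change and a further loss with both. Verify unchanged phosphorylation and reporter abundance. Inspect for bright clumps, because aggregation also drains tip signal.

6. **Attempt the switch without the original phosphosite.** This removes competition. Screen other domains, or transfer the second surface together with the motif. Both approaches are unproven, so accept a signal only if it disappears without the kinase and without the new threonine. If the project needs the original site, restore it and test again.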